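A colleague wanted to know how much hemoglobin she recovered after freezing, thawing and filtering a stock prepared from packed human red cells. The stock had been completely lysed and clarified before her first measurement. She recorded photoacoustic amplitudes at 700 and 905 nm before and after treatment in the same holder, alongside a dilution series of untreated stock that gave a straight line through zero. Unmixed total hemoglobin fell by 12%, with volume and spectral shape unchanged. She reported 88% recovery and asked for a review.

Her interpretation is sound. A falling near-infrared amplitude can mislead when a concentrated suspension loses intact cells between readings. Apparent hemoglobin then declines roughly with the fraction lysed, although the released protein is still present, possibly because the sample scatters less light. Freezing and thawing whole blood would raise exactly that concern.

This stock, however, was already lysed and clarified at the first reading. There were no cells left to break, so both measurements concern hemoglobin in solution, and the ordinary calculation applies.

1. Divide each peak-to-peak amplitude by incident fluence and receiver gain. Confirm that the samples were read in the same position and at the same temperature, since temperature affects how efficiently absorbed light produces sound.
2. For each sample, solve P = εHb·a + εHbO2·b at 700 and 905 nm. Here the ε values are the extinction coefficients, and a and b are the deoxygenated and oxygenated contributions.
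3. Add a and b to obtain the total signal T. The unchanged spectral shape supports using the same two components before and after treatment.
4. Convert T to concentration relative to the untreated stock using the dilution series, making sure that both readings lie within its range. Because the line passes through zero, the signal ratio equals the concentration ratio.
5. Calculate recovery as final concentration times final volume, divided by initial concentration times initial volume. With equal volumes, this is simply the ratio of the two T values, or 0.88.
6. Repeat the readings on separate aliquots and attach their uncertainty to the result.

She can report 88% recovery as planned. The decline represents hemoglobin lost from solution, perhaps as precipitate caught on the filter, although these measurements do not show where it went. No correction for cell rupture is needed.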